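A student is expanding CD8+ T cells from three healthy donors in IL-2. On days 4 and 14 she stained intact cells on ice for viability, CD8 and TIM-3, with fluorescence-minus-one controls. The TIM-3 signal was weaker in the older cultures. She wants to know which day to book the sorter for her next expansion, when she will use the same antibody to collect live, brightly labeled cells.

**Question 1. When would this staining give a misleading comparison?**

It would mislead if she used it to judge how much TIM-3 the cells contain. Late IL-2 effectors can hold much of the protein internally, beyond the reach of an antibody applied to intact cells. Their surface signal can fall while their total rises, so a claim about overall expression requires both measurements.

**Question 2. Does that affect her booking?**

It does not, because she is collecting live cells by the antibody bound to their exterior. Her stain measures exactly what the sorter will see. Internal TIM-3 contributes nothing to that label, so a permeabilized sample could not change her choice.

**Question 3. How should she choose the day?**

She should gate on live, single CD8+ cells, use each day's control to locate background, and apply a consistent bright gate above it. For each donor, multiplying the bright fraction by the viable CD8+ count gives the cells available before sorting losses. Day 4 is the sensible choice, provided it supplies enough cells.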